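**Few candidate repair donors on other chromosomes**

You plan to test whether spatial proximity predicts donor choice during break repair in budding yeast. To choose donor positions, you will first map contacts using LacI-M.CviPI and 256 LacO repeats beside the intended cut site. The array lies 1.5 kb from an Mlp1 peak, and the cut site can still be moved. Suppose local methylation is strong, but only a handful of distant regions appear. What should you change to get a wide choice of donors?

The telling detail is the 1.5 kb between the array and the Mlp1 peak, which marks a nuclear pore attachment. At about 3 kb or less, expect several-fold to over tenfold fewer distant contacts than at about 6–9 kb, with little difference in local counts. Restricted movement is the likely cause. A working assay can thus give a short list, and repeating it leaves the placement unchanged.

To broaden the list, find a site about 6–9 kb from the nearest Mlp1 peak, inspecting both flanks for other peaks. Rebuild the array there, induce with 2 nM β-estradiol for two hours, and call contacts beyond 30 kb or on other chromosomes.

Record these as contacts of the new site. Many will be pore-associated regions also seen from unrelated viewpoints, and treating them as overlooked neighbours of the old cut site would pair proximity at one position with repair at another. Since your cut site is movable, put it beside the new array and select donors from the new map.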